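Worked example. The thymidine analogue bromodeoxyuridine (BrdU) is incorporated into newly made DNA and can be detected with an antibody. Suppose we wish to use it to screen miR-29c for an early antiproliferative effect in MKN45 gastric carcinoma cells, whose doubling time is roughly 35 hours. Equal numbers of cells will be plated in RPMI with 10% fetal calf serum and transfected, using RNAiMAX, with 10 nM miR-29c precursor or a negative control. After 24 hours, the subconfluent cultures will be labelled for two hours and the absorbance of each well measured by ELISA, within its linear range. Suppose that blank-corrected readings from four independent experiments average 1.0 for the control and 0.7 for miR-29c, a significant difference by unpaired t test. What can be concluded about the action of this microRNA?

Your ELISA measures total incorporation per well, so it is worth asking whether fewer cells could explain the 30% drop. With a 35-hour doubling time, controls grow about 1.6-fold in 24 hours. Even complete arrest at the moment of transfection would leave treated wells with 62% as many cells, and reaching 70% would require growth to slow by about three quarters from the outset. The precursor needs roughly 6–12 hours to load and deplete its targets, after which even a total halt in division would give a ratio of about 0.70–0.79. Such a halt would itself be antiproliferative and would normally cut incorporation per cell too. A more realistic 30% slowing over the last 12–18 hours lowers cell number by only about 7–10%.

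Cell death could reduce numbers faster, but it would have to remove nearly a third of the cells within a day to explain everything. Both groups receive the same lipid and a modest RNA dose, so general transfection toxicity should largely cancel. Some miR-29c-specific apoptosis is possible, but it is less likely to dominate this early. The cultures are subconfluent, the pulse is short and the readings are linear, so saturation is not a concern.

You can conclude that miR-29c lowers DNA synthesis in MKN45 cultures by about 30% at 24 hours, supporting an early antiproliferative effect. Most of this probably reflects fewer cells in S phase or slower replication, with a small contribution from cell number. The assay does not identify the target or the cell-cycle step affected.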